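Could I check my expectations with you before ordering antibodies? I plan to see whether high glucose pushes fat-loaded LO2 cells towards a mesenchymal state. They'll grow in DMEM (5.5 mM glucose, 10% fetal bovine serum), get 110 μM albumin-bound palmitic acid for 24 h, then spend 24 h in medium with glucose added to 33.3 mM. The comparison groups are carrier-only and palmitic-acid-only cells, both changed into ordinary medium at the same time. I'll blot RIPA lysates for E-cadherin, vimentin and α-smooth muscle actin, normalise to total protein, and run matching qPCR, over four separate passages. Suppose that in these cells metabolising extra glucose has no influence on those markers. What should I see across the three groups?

I'll start with what separates the high-glucose cells from the palmitate-only cells, apart from glucose metabolism. Both get the same palmitate and albumin, and both get fresh medium at the same time, so serum refreshment and recovery from palmitate should cancel.

Osmolarity doesn't cancel. Adding 27.8 mM glucose adds about 28 mOsm per litre, a rise of roughly 9%. Could that move the markers by itself? Cultured cells generally correct such a small volume change quickly, and pronounced hypertonic stress usually takes something like an extra 100 mOsm or more. Palmitate might sensitise them somewhat, but 110 μM bound to albumin is a modest dose, and it has been withdrawn by then. I'd expect little effect in 24 hours. A group with 27.8 mM mannitol would help in interpreting a positive result, but its absence doesn't alter my prediction.

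I also wonder whether all three markers will be measurable. LO2, also called L-02, is a known misidentified line derived from HeLa. Such cells typically have plenty of vimentin and little or no E-cadherin. That applies equally to all groups, so it won't create a glucose effect, but it could leave little room to see E-cadherin fall, and it limits any claim about hepatocytes. Before ordering, I'd authenticate the stock and check baseline E-cadherin by qPCR.

On your supposition, I expect the palmitate-plus-glucose and palmitate-only groups to look essentially alike for all three markers, by both blot and qPCR. If palmitate has an effect that survives the 24-hour washout, both will differ from carrier-only by a similar amount, probably with modestly higher vimentin and α-smooth muscle actin and lower E-cadherin, where detectable. Otherwise, all three groups will match.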